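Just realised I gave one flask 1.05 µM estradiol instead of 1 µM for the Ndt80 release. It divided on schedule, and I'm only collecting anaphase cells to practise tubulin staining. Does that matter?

No, that's fine. The usual 1 µM estradiol is already plenty to induce Ndt80, so an extra 5% won't matter, and the on-time divisions show that the release worked. Note the actual concentration and carry on with the staining.

Anaphase is brief, so if you still have samples to collect, fix some every 15 minutes around the divisions and use a quick DAPI check to pick the best ones.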